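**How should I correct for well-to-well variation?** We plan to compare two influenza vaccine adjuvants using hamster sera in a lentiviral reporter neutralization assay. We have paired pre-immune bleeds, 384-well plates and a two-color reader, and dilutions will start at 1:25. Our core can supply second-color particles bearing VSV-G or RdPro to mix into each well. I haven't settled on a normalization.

**Best answer:** A standard mixed into the well meets the sample too, and dividing by something that responds unexpectedly writes its behavior into your result. RNA sequencing has this trouble: counts are scaled as though all genes tracked total reads, and those that don't can end up falsely correlated.

Your assumption would be that the second color ignores serum. If concentrated serum suppresses it, normalized infectivity will be too high and titers too low.

Ferret sera can do this to VSV-G, for unknown reasons, even after heating and receptor-destroying enzyme. RdPro is the first choice for ferrets, and either suits mice, but neither fact settles hamsters.

Test both envelopes with several immune and pre-immune sera across your whole series, especially 1:25. Subtract background and express each as a percentage of its own no-serum signal. Use one that holds near 100% with no trend. If neither does, look for toxicity or general inhibition before going further.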